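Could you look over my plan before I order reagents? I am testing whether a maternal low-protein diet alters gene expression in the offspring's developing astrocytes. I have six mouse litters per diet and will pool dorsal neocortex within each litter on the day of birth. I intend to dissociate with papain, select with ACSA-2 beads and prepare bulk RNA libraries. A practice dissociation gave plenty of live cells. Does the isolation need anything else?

Your isolation can go ahead as designed. An extra step becomes useful at around four weeks of age, when the forebrain is rich in O4-positive oligodendroglia. They can then account for about a third of ACSA-2-selected cells and are best removed beforehand with anti-O4 beads. You are collecting neocortex at birth, before that population has expanded, so depletion would cost time and cells while removing very little.

1. Dissociate the tissue, handling litters from both diets side by side whenever births allow.
2. Suspend the cells in cold PBS with 0.5% BSA and apply Fc block for 10 minutes.
3. Label with ACSA-2 beads at the datasheet dose for 15 minutes in the refrigerator, then wash.
4. Load a rinsed MS column, wash three times with 500 µL, and elute away from the magnet. Repeat on a new column.
5. Save a little for your routine purity and viability stain, and lyse the remainder promptly.

Treat each litter as one replicate, and describe the cells as immature astrocytes and their precursors, as is appropriate at this age.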